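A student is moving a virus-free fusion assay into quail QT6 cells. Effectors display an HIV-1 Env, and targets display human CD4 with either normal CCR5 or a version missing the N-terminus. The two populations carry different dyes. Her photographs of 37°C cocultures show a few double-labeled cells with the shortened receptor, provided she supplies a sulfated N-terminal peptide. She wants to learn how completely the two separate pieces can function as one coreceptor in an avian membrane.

**Why might her photographs understate what the pieces can do?**

The peptide binds rapidly, but Env then appears to need hours to engage the shortened receptor. At 37°C, much of the Env probably inactivates before assembly is complete, and rescue can look severalfold too low. Cooling enough to arrest fusion gives assembly time, but only if peptide is there throughout, because the slow step depends on it. Cooling too far also defeats the purpose, since the shortened receptor engages poorly at the 18°C used for normal CCR5.

**What should she do at the bench?**

She first finds the warmest temperature that prevents fusion for each receptor, testing the shortened one with peptide. Likely values are 27°C for shortened and 18°C for normal CCR5, although quail cells may differ.

She adds peptide, initially at 200 μM, while combining effectors and targets, and also prepares shortened-receptor wells without it. Each coculture spends two hours at its own arrest temperature and then two hours at 37°C, with the peptide left in.

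After imaging, she calculates F by dividing fused cells by the total of fused cells and unfused targets touching an effector. Percent rescue equals 100 × [F(shortened with peptide) − F(shortened alone)] / F(normal).

**What must she check before interpreting the number?**

She verifies arrest by giving control wells a saturating gp41 fusion inhibitor just before warming, which should leave essentially no double-labeled cells. She varies the hold length and calls rescue maximal only at a plateau. She also matches or reports coreceptor density, since even a twofold difference can strongly affect assembly.

The timing has little support across different Envs, so she includes direct-coculture and late-peptide wells to confirm the benefit. An Env that already uses peptide well should gain less. Her final value describes capacity under favorable conditions and does not measure efficiency at body temperature.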